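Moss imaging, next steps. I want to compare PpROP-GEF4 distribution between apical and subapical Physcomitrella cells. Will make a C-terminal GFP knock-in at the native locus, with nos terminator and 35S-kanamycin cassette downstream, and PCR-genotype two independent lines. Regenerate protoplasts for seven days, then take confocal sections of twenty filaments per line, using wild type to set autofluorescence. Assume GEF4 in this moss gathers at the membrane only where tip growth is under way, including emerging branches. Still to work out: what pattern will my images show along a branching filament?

Protonemata extend by tip growth of the apical cell, while subapical cells resume it only when branching. A knock-in keeps the native promoter, so GFP should follow endogenous GEF4. Could the tag, terminator or cassette distort this? They might shift abundance, but that would mainly change brightness, and the cells being compared share the same insertion. Disruption severe enough to upset tip growth would be evident beside wild type.

I therefore expect a membrane cap at each growing apical tip, fading along the flanks. Unbranched subapical cells should show no membrane enrichment. Those starting a branch should show a patch at the bulge, usually near their apical end, which becomes the new branch's cap.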